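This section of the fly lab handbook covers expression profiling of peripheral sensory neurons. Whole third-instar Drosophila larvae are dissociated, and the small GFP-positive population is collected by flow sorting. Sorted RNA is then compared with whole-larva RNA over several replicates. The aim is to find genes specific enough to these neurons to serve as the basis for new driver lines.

Most people start with the largest fold changes, but these can come from gut cells collected with the neurons. Such cells may autofluoresce or weakly express the driver, so looking at them does not settle their identity, and more replicates will not remove them. The risk is known from the pancreas of larval zebrafish. Its extension to the fly midgut is an inference, and steps 1 and 2 are untested precautions, so check your own ranking with step 3.

1. Apply the same gate to siblings lacking GFP. Their rate of positive events, divided by the rate in labelled larvae, estimates how much of the sort is autofluorescent. Narrow the gate if that share is substantial.
2. Inspect the gut for faint GFP and test a trial sort for midgut trypsin transcripts by qPCR. If they are enriched, remove the gut before dissociation or demand a second label. Negative siblings cannot reveal a leaky driver.
3. Always look up the top genes in a tissue atlas. Treat a cluster of digestive products, and genes following it across replicates, as suspect. A gene unique to one cell type is enriched by roughly (s·x + b)/(r·x + b), with s and r that type's shares of sorted and reference RNA, x its expression there, and b background. When x is huge, hypothetical shares of 6% and 0.5% give nearly 12-fold. When x is small, even a perfect neuronal marker scores near one.
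4. Mark where established sensory neuron genes fall, and search down to them, because new markers may rank similarly. Genes shared with other tissues can be present without much enrichment.
5. Localize candidates from that whole interval by in situ hybridization in undissociated larval preparations before building drivers. Amplifying sorted RNA again would preserve the error. Prepare spare candidates, as many will fail, and check stress-like genes before dropping them.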